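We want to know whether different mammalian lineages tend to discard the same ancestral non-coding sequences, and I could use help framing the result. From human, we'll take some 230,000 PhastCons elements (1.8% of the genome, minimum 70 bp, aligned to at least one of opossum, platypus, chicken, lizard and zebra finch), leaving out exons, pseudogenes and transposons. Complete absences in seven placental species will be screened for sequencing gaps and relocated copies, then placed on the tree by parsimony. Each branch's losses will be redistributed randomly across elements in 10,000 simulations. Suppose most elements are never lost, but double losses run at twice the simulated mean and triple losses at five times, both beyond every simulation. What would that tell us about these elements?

The simulations treat all elements as equally losable, so a subset of easily lost neutral DNA could produce an excess. However, neutral sequence would rarely stay strongly conserved over 70 bp or more and also align across at least 160 million years or so of separation, so it is an unlikely explanation here.

The result means that losses concentrate in a susceptible minority of ancestrally constrained elements, and different lineages do tend to discard the same ones. These may be less essential, serve fewer functions, or be shorter or otherwise easier to delete. Frame it as unequal propensity for loss, which by itself does not imply adaptive convergence.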